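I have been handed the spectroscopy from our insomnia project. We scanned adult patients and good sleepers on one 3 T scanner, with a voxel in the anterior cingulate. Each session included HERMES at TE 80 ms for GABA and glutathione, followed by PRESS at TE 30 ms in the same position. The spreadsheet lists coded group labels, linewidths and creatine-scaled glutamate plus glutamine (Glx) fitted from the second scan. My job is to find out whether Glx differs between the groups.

The usual approach is to compare the Glx column between groups, and its flaw is that it trusts the column whichever spectrum produced it. That would matter if these were HERMES values. In adults, Glx from the HERMES sum spectrum usually varies more between people than Glx from the GABA difference spectrum, and it can track linewidth, even though the sum uses every transient without subtraction. Neither reliably orders people as short-TE PRESS does, so no conversion factor makes them substitutes.

My column, however, comes from the second scan, which is PRESS at 30 ms. That is already the measure I would choose, so the ordinary comparison stands.

1. I will record PRESS Glx/creatine as the primary outcome while the groups are still coded.
2. I will inspect the spectra and fit residuals, applying our usual quality criteria to everyone.
3. I will calculate the coefficient of variation, SD divided by mean, and plot Glx against linewidth as routine quality control.
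4. I will check whether spectral quality differs between groups, since restless participants could give poorer data.
5. I will regress Glx/creatine on group and linewidth. With one scanner, I need no scanner term.
6. I will report the adjusted difference with its 95% confidence interval, stating that it is a ratio to creatine.

Laboratories have had mixed results on how well HERMES Glx agrees with PRESS. Anyone who later wants to drop our second scan should therefore check the paired data first, looking for a consistency intraclass correlation above about 0.75. Today's question does not depend on that check, and I can start on the spreadsheet as it is.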